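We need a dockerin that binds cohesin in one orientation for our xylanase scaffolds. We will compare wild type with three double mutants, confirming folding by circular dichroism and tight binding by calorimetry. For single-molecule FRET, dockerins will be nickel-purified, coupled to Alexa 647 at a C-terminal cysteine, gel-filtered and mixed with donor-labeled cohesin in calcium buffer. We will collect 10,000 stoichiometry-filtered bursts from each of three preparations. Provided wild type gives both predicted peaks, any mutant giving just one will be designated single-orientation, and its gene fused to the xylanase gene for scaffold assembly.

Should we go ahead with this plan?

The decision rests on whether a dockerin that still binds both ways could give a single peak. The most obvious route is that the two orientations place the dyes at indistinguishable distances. Two wild-type peaks would rule that out. Is the molecule being measured the one that will be used, though? The scaffold dockerin will have no Alexa 647, and a dye sits in different surroundings in each orientation, so it could weaken just one. Wild type might tolerate that penalty and still show two peaks. Add a mutation that only partly weakens the same orientation, and its peak could vanish while that orientation remains common without dye. Folding would look normal, the other orientation would keep binding tight, and more bursts would repeat the bias.

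Nothing planned tells us whether this happens, so use FRET only to shortlist mutants. Before making the fusion, measure orientation on the unlabeled candidates by an independent method. Single-molecule pulling with site-specific tethers is suitable, provided unlabeled wild type gives two distinguishable classes of trace. Include the labeled mutant in that assay to expose any dye effect, and designate a mutant single-orientation only from its dye-free result.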